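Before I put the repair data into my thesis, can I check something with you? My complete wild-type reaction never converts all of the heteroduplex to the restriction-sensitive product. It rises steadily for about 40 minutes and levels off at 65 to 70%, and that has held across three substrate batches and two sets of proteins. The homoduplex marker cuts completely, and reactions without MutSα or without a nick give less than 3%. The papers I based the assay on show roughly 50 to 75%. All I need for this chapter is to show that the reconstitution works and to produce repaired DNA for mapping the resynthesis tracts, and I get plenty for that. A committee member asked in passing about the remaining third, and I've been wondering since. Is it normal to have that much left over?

Yes, that is normal, and the data are fine for your thesis. A plateau of 65 to 70% is within the published range, it reproduces across substrates and proteins, and your controls show that the product depends on both MutSα and a nick. The complete homoduplex digest also shows that the restriction enzyme isn't limiting.

The remainder in these assays is usually put down to a few ordinary things:

- Some molecules lack a usable nick, or have it sealed before repair starts if ligase is present.
- Some begin excision without completing resynthesis, leaving the diagnostic site uncuttable.
- The proteins lose activity during the incubation.

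You don't need to work out which applies, because neither of your aims requires complete conversion. For the tract mapping, harvest at about 40 minutes and, if your method allows, use the restriction-sensitive product so that you are mapping completed repair.

In the chapter, you could write: "Repair reached a plateau of 65 to 70% after about 40 minutes, comparable to published values of roughly 50 to 75%, and was below 3% without MutSα or a nick." Add the references for your assay, and give your committee member the same answer if it comes up again.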